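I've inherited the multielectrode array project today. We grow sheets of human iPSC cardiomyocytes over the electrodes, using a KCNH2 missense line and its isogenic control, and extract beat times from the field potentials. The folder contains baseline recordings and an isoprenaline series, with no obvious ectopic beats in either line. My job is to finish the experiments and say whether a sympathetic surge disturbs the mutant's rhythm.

These wells lack a cell type that the variant may affect. Sympathetic neurons use KCNH2 too, and mutant ones can fire excessively. Isoprenaline reproduces neither that firing nor local release of transmitters and co-transmitters. It may even regularize beating, whether I measure voltage or force.

I'll fuse variant sympathetic organoids to mutant and control sheets, and make fully control cultures for reference. If mutant neurons disturb control muscle, that points to the nerves.

After recording a baseline, I'll add 100 nM atropine, since organoids contain cholinergic neurons too. Then I'll add 30 µM nicotine with acquisition running. I can't allow our usual settling period, because I need the first 30 seconds. I'll compare interbeat interval standard deviations and inspect the traces for premature beats. If 1 µM propranolol leaves irregularity intact, the neurons could still be responsible.

This approach rests on limited work in rings, so I must verify it on arrays. Nicotine should accelerate coupled controls, propranolol should reverse that acceleration, and neuron-free sheets will reveal any direct nicotine effect.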